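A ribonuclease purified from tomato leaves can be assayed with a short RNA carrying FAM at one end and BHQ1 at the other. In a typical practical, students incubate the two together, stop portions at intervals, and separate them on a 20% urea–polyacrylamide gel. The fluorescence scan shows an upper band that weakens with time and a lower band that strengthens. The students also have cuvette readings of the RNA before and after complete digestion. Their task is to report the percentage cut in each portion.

Converting bands into amounts requires knowing how brightly each species shines in the gel. The cuvette readings cannot tell you this, because BHQ1 can lose most of its quenching during denaturing electrophoresis. Intact RNA that was dim in solution may be more than half as bright as an equal amount of product. Chemical modification of the quencher is the probable cause, and FRET distance calculations take no account of it.

A correction borrowed from either source inflates the amount of intact RNA. If the true brightness ratio is a little under two and you assume ten, a half-digested sample appears only about 15% digested. Omitting the correction gives a smaller error in the other direction, with a reading a little above 60%.

Determine the ratio, f, as follows.

1. Run controls without enzyme and with inactive enzyme to locate intact RNA. Assign bands by mobility.
2. Beside the samples, load equal molar amounts of intact and completely digested RNA.
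3. Scan before staining, and subtract background from each product band, P, and substrate band, S.
4. Divide the digested standard's signal by the intact standard's signal to obtain f.
5. Calculate each portion's percentage cut as 100 × P/(P + f × S).
6. Confirm that P + f × S is steady across equally loaded lanes. A rise with digestion means that f is too small. A fall means that f is too large or material is being lost.

The evidence for the size of this effect is narrow, and its chemistry is unconfirmed, so prepare standards for each probe and gel protocol. Other quenchers or separation methods may preserve more quenching. Keep the cuvette readings for judging whether the probe is well quenched in solution, which the gel cannot establish.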